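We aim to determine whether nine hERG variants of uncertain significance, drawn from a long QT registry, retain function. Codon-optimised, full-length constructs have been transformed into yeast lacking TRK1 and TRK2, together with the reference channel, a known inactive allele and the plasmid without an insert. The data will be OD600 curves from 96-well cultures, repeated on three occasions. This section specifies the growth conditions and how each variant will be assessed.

Before any variant is scored, we will locate the KCl concentration at which insert-free cells begin to grow and place the selection immediately below it. We anticipate 5–10 mM and will plan around 7.5 mM. Conventional selection at 1 mM or less is designed for efficient uptake proteins. hERG confers too small a benefit to permit growth there, so functional variants would be misclassified as inactive.

For calibration, reference and insert-free strains will be compared at 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl. The final assay base will be used throughout, as its ammonium, pH and background potassium affect the threshold. Yeast with intact transporters will not serve as a calibrator, because trace potassium sustains it.

Starter cultures will contain 100 mM KCl. After thorough washing, cells will be diluted to OD 0.05 in inducing medium buffered to pH 6.0 without potassium, and monitored for four to five days at room temperature. Any move to 30°C will require a fresh demonstration of rescue.

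Growth rate is defined as the slope of ln(blank-corrected OD) over time, and rescue as the reference rate minus the insert-free rate. The chosen concentration will be the one giving the greatest reproducible rescue with negligible insert-free growth. Potassium will be increased if both controls are flat despite growing at 100 mM, and decreased if both grow.

Each variant will then be compared with both controls at that concentration. A variant that also grows poorly at 100 mM will be flagged for possible toxicity or poor culture health and left unclassified.

Support for the expected window is narrow, and reports from different groups disagree, so local calibration takes precedence. Discrimination among clinical variants has not been established, and we will interpret scores only if the inactive allele separates clearly from the reference.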